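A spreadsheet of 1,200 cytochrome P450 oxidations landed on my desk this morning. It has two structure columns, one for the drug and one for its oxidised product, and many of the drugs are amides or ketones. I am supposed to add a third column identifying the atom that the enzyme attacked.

The incoming oxygen has no source in this sheet. RXNMapper might pass off a carbonyl oxygen as the new hydroxyl, which is probably why it yields substantially fewer exact sites here than maximum common substructure alignment, by something approaching 20 points. I will align the shared substructure and label the atom gaining oxygen. LocalMapper would be a comparable starting point. Since the evidence is slim, I will check both against RXNMapper on hand-labelled rows, keeping exact, partial and neighbour-only matches apart so that spurious extra atoms count as errors.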